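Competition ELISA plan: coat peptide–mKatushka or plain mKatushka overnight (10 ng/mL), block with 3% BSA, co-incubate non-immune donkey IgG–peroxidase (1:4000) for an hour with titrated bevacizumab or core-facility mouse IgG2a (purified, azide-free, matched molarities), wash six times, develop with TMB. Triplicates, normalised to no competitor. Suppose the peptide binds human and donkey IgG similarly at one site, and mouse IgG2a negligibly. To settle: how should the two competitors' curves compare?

The donkey IgG–peroxidase acts as a labelled ligand. Being non-immune, it is not directed against either competitor, and it stays in the well because the peptide binds it. Unlabelled IgG lowers the TMB signal to the extent that it occupies the same site. Assuming a stock near 1 mg/mL, the conjugate is at roughly 1 nM, so both competitors can easily be titrated into large excess.

Could a poor mouse preparation or an unsuitable conjugate give a flat mouse curve regardless of specificity? The conjugate would have to bind somewhere that competitors cannot block, but it shares the human IgG site, and displacement by bevacizumab checks this with the same reagent. The mouse antibody would have to be almost entirely missing or denatured, since even losing half its activity would only shift a real competition curve twofold. That is implausible for purified IgG at matched molarity, and there is no azide to inhibit the peroxidase.

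Bevacizumab should therefore give a falling sigmoid against log concentration, from 100% towards the plain mKatushka background. Its midpoint will depend on affinity and assay conditions. Mouse IgG2a should stay near 100% across the same range, while plain mKatushka wells give low raw signals with no trend for either competitor. The separation between the curves reflects the peptide's preference for human IgG over mouse IgG2a.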